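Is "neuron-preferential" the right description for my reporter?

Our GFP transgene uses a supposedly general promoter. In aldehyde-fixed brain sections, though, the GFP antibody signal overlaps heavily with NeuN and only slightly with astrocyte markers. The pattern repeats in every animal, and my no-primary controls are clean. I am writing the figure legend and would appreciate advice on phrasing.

Most people would read promoter preference straight from that overlap, but fixation can hide astrocytic GFP from antibodies while neurons still stain well. No-primary controls cannot catch missing signal. Before writing the legend, incubate some sections in 0.1 M Tris, pH 8.0, with 50 mM glycine at 80°C for 15 minutes, then cool, rinse and block. Stain and image them alongside adjacent unheated sections. If more astrocytes become positive while heated nontransgenic tissue remains dark, your original stain undercounted them. The effect is not widely documented, so test it with your antibody.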